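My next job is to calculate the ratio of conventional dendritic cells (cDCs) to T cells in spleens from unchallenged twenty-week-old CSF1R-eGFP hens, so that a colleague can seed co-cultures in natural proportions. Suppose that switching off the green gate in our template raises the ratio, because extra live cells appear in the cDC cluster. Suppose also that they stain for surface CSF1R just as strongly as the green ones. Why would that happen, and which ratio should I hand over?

Our template counts a cDC only when it is green, yet some splenic cDCs in this line show little or no fluorescence. Removing the gate lets them into the numerator. The CSF1R staining would fit, too, since at twenty weeks reporter-negative cDCs carry as much surface receptor as reporter-positive ones.

That accounts for the ratio, but why the cells are dim is unknown. The transgene might be silenced. Alternatively, they might be the faint end of a single weakly fluorescent population, in which case our detector and gate position would affect the loss. I shouldn't write down either as the explanation, and I don't need to settle it to count them.

For each hen, I'll take FLT3-high XCR1-positive cells directly from all live singlets, with fluorescence-minus-one controls, and look at eGFP afterwards. I can confirm that the extra cells are cDCs by checking that they are MHCII-high and lack the macrophage marker MRC1L-B. I won't borrow a correction from younger birds. My colleague will get green plus non-green cDCs, divided by T cells from the same spleen.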